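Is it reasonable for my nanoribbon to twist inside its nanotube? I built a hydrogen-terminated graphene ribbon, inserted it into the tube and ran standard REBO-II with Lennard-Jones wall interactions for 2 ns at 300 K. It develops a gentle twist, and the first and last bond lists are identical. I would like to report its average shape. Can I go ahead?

Twists like this arise as an intact ribbon bends under edge stress, wall contact and thermal motion. Curvature signals a hydrogen problem in hot fusion runs, where C–H bonds are deliberately weakened and overdoing it leaves bare edges that close into cages. Your bond list is unchanged, so every edge is still capped, and you have nothing to fuse. Go ahead with the standard potential. Discard the equilibration period, average the twist per unit length, estimate uncertainty from time blocks, and check that another starting position gives a similar shape.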